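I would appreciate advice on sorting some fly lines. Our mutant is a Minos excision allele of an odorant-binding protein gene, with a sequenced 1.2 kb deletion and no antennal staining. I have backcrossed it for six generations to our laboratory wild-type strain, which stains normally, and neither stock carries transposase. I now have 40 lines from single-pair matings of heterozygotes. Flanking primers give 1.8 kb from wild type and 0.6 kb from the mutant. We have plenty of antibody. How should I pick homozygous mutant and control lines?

The natural first move is to genotype by band size, and that is all this sorting requires.

A full-length product deserves suspicion when it comes from a chromosome that has just been through transposon excision. That chromosome may have a hidden lesion that eliminates protein while sparing the exons, which is why fresh excision lines are screened with antibody. Your crosses contained no transposase, so no new excisions occurred. The 1.8 kb product comes from your normally staining laboratory strain, and the 0.6 kb product marks an allele you have already characterized.

1. Run both parental stocks, a known heterozygote and a water blank with each batch.
2. Confirm that the heterozygote shows both products, since the shorter one may amplify preferentially.
3. Score flies with only the short band as mutant, those with only the long band as wild type, and those with both as heterozygous.
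4. Establish each final stock from parents of the same homozygous genotype, and recheck several offspring.

You do not need to stain all 40 lines or resequence the locus.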